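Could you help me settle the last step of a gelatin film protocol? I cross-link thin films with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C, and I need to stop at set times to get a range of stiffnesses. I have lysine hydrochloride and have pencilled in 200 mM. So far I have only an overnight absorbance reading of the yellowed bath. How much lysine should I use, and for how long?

An overnight reading shows how far the reaction went and says little about how quickly it got there. That matters because every mole of lysine hydrochloride brings a mole of chloride, and salt appears to slow the reaction. Under your conditions, expect color to form fastest around 50 mM. Your 200 mM could be slower than even 20 mM and still look complete by morning.

Choose the dose from time courses.

1. Bring the lysine stock to pH 7.0. Set up replicates at 20, 50, 100, 150 and 200 mM in your glutaraldehyde and buffer at 25 °C, and check that the pH holds.
2. Add a control of 50 mM lysine hydrochloride plus 150 mM NaCl. If it slows toward the 200 mM curve, salt contributes, though this cannot separate chloride from ionic strength.
3. Leave out the gelatin, which can scatter light. Read baseline-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours.
4. Call the late absorbance shared by several high doses A∞, and calculate apparent conversion as X(t) = A(t)/A∞. Use that denominator throughout, since low doses may never finish.
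5. Pick the highest conversion within the time your films tolerate, counting cross-linking and quenching together. Avoid extra salt. Neutralizing free-base lysine with HCl only restores the chloride.
6. Quench and wash real films, and confirm that their stiffness stops changing.

Meanwhile, start with 50 mM for 30 minutes. Expect roughly three-quarters apparent conversion and some cross-linking during the quench, so wash promptly.

The evidence for that optimum is thin, and it may move in saline or thicker films. Color also misses colorless adducts. If timing or toxicity is critical, measure residual aldehyde directly and trust that result over the color.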